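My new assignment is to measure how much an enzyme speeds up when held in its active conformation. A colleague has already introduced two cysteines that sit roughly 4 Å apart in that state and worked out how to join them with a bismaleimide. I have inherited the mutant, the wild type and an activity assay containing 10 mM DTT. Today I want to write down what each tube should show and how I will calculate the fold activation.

What will the tube without crosslinker contain? Probably enzyme that has locked itself, since thiols at that spacing can oxidize to a disulfide and 10 mM DTT may not reverse it. I'll plan for high activity there, with low enzyme concentrations and early time points.

That tube is also my denominator. If a fraction f is already locked, activities add linearly and both locks work equally well, apparent activation cannot exceed 1/f. A half-locked control limits me to twofold.

So I have to establish the baseline experimentally. I'll run untreated mutant, crosslinked mutant and wild type across 0–150 mM fresh DTT. The chemical bridge survives reduction, which lets me distinguish unlocking, confined to the untreated mutant, from inhibition of everything. I want the mildest treatment that brings the untreated-to-crosslinked ratio to a low plateau, and both samples must stay at that concentration throughout the assay. If the assay won't tolerate it, I'll use a single-cysteine variant.

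I may need upwards of 50 mM. Support for that comes from just one helicase, so I'll trust my own curve and verify reduction by mass spectrometry.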